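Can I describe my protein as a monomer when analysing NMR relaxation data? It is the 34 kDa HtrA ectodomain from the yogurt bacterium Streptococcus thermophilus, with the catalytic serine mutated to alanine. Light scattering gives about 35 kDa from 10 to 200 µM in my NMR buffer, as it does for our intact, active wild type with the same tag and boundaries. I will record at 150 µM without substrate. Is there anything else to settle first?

Yes, you can treat it as a monomer and start recording. The measured mass divided by the sequence mass is 35/34, effectively one, and your working concentration lies inside the range you covered.

An inactive HtrA causes trouble when it is the sole evidence for the resting state. Changing the serine can favour larger assemblies, and clearing out bound peptides cannot show that the change is harmless. That takes a measurement of functional wild type under matching conditions, which you already have. The two agree, so your mutant is an acceptable substitute as far as subunit count goes.

Nor should you hunt for a missing trimer. Many HtrAs form one, but a soluble Gram-positive ectodomain can be perfectly healthy as a single chain.

Use a monomer model in your analysis, allowing for movement between the protease and PDZ domains. In the methods, name the mutation and give both masses, the buffer and the concentration range. Keep the claim to the substrate-free ectodomain, because the anchored enzyme in a cell may behave differently.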